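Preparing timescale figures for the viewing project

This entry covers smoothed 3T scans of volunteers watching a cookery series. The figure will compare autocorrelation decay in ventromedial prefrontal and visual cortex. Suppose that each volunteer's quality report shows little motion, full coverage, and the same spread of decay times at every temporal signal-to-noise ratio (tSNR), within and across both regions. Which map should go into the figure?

1. Read the quality report first, because low-tSNR ventromedial prefrontal voxels tend to have longer decay in scans like these. That result varies among labs, and a negative relation in our data would call for both adjusted and unadjusted maps.
2. Record that decay here is unrelated to tSNR, both within and across regions. Regressing it out would therefore change almost nothing.
3. Compare the regions within each volunteer as usual, since there is no trend to remove, and put the unadjusted map in the figure.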